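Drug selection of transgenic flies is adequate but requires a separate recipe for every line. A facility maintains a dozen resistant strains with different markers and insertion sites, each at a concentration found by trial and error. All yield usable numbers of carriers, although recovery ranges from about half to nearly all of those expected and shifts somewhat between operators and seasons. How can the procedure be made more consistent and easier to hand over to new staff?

I'd standardise the food and rearing conditions first, then try to reduce the recipes to one dose per drug. Insertion sites affect expression, so one or two exceptions may remain, but variation between operators and seasons usually comes from drug delivery, crowding, temperature and food moisture.

1. Prepare drug food centrally. Use single-use frozen aliquots at one concentration per drug, mix into food cooled to about 55°C, and dispense a fixed volume. Colour-code the vials, store them sealed and dark at 4°C, and start with a two-week expiry.
2. Fix the rearing conditions. Use 25°C and about 60% humidity, with, say, ten females and five males laying for two days. Temperature matters especially with heat-shock promoters. Standardise or omit live yeast, since larvae feeding on it get less drug.
3. Run one comparison for each drug. Test heterozygotes from every relevant line alongside susceptible flies at zero and four or five doses spanning your current recipes, with three vials of 50 eggs each. Express recovery relative to drug-free food, which separates poor resistance from poor viability.
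4. Choose a shared dose slightly above the lowest that reliably kills all susceptible flies. That threshold depends mostly on the drug, food and genetic background, so trial-and-error recipes often prove higher than necessary. Lines stuck near half recovery may improve, but check that their expected numbers don't wrongly assume homozygous parents.
5. Include a susceptible vial, a reference resistant line and a drug-free vial with each batch. Susceptible survivors indicate weak drug, poor reference recovery suggests an overdose, and a poor drug-free vial points to food or environment. Compare each new drug lot with the old one before switching.
6. Write a one-page protocol listing each line's marker, dose, scoring day and usual recovery. Have newcomers run the controls beside an experienced colleague once.

Keep the old recipes until the shared doses have worked for two rounds with different operators. If an Hsp70-driven line still recovers poorly, particularly on hygromycin, basal expression may be too low, so test it and its controls with and without heat shocks (30 minutes in a 37°C water bath on days 1, 3, 5 and 7). A weak line that still gives enough carriers can simply have extra vials, and is only worth remaking at a standard landing site if it is heavily used.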